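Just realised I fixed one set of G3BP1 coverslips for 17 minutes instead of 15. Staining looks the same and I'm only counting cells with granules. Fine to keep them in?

Yes, keep them in. Two extra minutes is well within the normal range for fixation, and it won't change whether a cell scores as having G3BP1 granules, especially as the staining looks the same.

Jot the time in your notebook, then image and count them with the same settings and criteria as the rest.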